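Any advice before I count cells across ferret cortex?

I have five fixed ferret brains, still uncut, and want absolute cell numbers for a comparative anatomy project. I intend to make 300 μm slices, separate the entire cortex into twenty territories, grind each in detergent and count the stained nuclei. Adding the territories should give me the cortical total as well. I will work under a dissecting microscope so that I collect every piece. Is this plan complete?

Keep one hemisphere of every ferret unsectioned, and count its cortex whole to calibrate the other side. Adding up many dissected fragments can give a substantial undercount even when nothing visible remains behind, probably because a little material goes missing at each cut and transfer.

Process the opposite hemisphere as planned, homogenizing each territory in a known volume and sampling straight from the homogenizer. Use identical outer borders and white matter rules on both sides, or anatomical differences will look like loss.

For each ferret, calculate F = whole cortex count / sum of the twenty territories. Multiply its territory counts by its own F, and only then average across animals. Publish the raw values and factors too.

In finely dissected mouse cortex, the shortfall can be a quarter or more, implying a factor near 1.4. Your larger brains and thicker slices need their own measurement. Check that F is similar among ferrets and that intact totals fit independent counts of the same structure. This scaling assumes symmetric hemispheres and cannot fix losses concentrated in particular territories or cell types.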